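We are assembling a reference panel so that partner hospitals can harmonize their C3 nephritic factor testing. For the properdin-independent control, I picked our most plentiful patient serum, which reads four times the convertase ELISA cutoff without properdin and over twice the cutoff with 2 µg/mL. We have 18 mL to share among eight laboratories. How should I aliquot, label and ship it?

Verify the subtype before printing labels, or every hospital could inherit a mistake. A properdin-inhibited antibody can give those same readings.

Combine an aliquot 1:1 with normal serum and track convertase activity on rabbit erythrocytes with and without properdin blockade. Accept it as independent only if both conditions exceed their healthy-donor cutoffs after control lysis fades to background. Stabilization solely under blockade makes it an inhibited control instead. Enclose a supporting binding curve covering zero and 0.5–4 µg/mL properdin, ideally beyond. Then freeze single-use portions at −80 °C and ship on dry ice.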